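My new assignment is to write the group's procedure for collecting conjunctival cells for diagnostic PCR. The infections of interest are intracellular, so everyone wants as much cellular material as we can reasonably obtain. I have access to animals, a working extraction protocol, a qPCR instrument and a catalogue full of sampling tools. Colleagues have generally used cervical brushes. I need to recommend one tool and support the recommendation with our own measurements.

I'll make a small flocked swab my starting choice and judge it by the DNA that reaches the reaction. Picking the hardest scraper would address detachment while ignoring mucosal contact, retention and release. For healthy cats, I can expect something like five times more host DNA from the swab than from a cervical brush, even under anaesthesia. Better fit and dense fibres are plausible reasons, though unproven. The evidence is narrow, so I need a local check.

First, I'll set the numbers. For 80% power, I need about 8 × (SD/difference)² + 2 animals. Assuming an SD of 1.8 cycles for the paired differences, detecting one cycle takes 28. I'll recruit extra, because I must drop any that test positive and any with inflamed eyes, where inflammatory cells would inflate the host signal.

Every animal will get the swab in one eye and the brush in the other, with sides drawn at random. Both will go through the storage and extraction we actually intend to use, since letting go of material is part of a device's job. One workable option is dry storage at −20 °C, followed by a buccal swab kit with elution into 50 µL.

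Next, I'll quantify a single-copy host gene such as albumin in duplicate, with a standard curve to obtain the efficiency E. To check for inhibition, I'll confirm that diluting extracts tenfold adds about 3.3 cycles for both devices.

For each animal, ΔCt will be mean brush Ct minus mean swab Ct. I'll check those differences for normality and run a paired t-test. Overlapping raw values won't worry me, because variation between animals can hide a consistent gap. The swab-to-brush ratio is (1 + E)^(mean ΔCt), where E = 1 means perfect doubling, and I'll convert the confidence limits the same way.

My recommendation will cover only the models, species and workflow I tested, in healthy eyes. Host DNA is a proxy for cell yield and won't tell me about smear quality. Before promising more diagnoses, I'd have to compare the devices in infected animals.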